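Many processes yield most when driven moderately. A peptide coating can guide orderly regrowth of tooth enamel in artificial saliva, but a strongly supersaturated calcium phosphate solution buries it in disordered mineral, probably because spontaneous precipitation outruns growth directed by the surface.

Likewise, ketones in natural organic matter can be labelled by conversion to amines. An intermediate reagent dose works best, and a large excess gives nearly as little product as a shortage. Nobody knows why. Both cases punish generous supply.

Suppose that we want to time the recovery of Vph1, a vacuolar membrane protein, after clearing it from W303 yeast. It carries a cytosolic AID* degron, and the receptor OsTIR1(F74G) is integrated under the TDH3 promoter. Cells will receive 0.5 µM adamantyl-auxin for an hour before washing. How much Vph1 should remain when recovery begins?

TDH3 is among yeast's strongest promoters, so this plan also assumes that surplus is harmless. Receptor corresponds to mineral or labelling reagent, and Vph1 removal to useful product. Expect possibly incomplete clearance, with leftover protein miscounted as early recovery. The analogy cannot say how much.

In yeast, TDH3 gains nothing over the moderate ADH1 promoter, and can increase both the residue and degradation before treatment. Surplus receptor may occupy target and ubiquitin ligase separately instead of joining them, though this is unproven. Use ADH1, expect under 5% to remain after the hour, and measure that residue at the wash.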